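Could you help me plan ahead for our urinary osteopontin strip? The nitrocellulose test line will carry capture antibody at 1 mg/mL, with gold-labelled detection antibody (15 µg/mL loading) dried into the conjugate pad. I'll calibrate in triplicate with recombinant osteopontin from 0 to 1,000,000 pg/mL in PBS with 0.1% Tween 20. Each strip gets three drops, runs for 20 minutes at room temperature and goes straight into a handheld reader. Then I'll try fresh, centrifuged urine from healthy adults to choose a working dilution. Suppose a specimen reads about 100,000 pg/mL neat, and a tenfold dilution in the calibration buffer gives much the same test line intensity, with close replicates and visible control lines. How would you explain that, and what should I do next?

An unchanged signal after tenfold dilution means the neat reading cannot be trusted. Healthy urine contains osteopontin at roughly micrograms per mL, around or above your top standard, so a high-dose hook is likely. Excess antigen occupies both antibodies separately, and two dilutions can give matching signals on opposite sides of the peak. Control lines and close replicates don't exclude this, although suppression by neat urine could also contribute.

Run 1:10, 1:30, 1:100, 1:300 and 1:1,000 dilutions, and extend the standards upwards to locate the hook. Choose a working dilution on the rising curve where neighbouring dilutions back-calculate alike, and confirm spike recovery there. Expect roughly 1,000,000 pg/mL or more.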